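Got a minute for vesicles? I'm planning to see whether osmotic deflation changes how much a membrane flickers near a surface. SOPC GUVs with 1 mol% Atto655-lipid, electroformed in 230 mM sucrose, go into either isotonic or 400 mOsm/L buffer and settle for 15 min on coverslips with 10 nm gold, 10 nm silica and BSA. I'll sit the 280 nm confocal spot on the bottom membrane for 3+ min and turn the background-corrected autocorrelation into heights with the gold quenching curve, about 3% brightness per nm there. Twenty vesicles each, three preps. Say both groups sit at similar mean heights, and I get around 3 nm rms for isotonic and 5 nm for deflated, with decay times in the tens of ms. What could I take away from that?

If this comparison were to mislead despite clean controls, the likeliest step would be the conversion that treats every intensity fluctuation as vertical motion. Labelled lipids diffusing through the focus also produce a correlation, which background correction does not remove. At 3% per nm, heights of 3 and 5 nm give rms intensity changes of 9% and 15%, or correlation amplitudes of about 0.008 and 0.023. A 280 nm spot contains roughly 2,000 dyes at 1 mol%, giving a diffusion amplitude near 0.0005. That is about 6% of the smaller variance, or 0.1 nm of its rms value. It also decays within a few milliseconds and should be similar in both groups, so it cannot explain the difference.

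A second unseen route is a change in sensitivity. Turning 3 nm into an apparent 5 nm would require the fractional quenching slope to be about 1.7 times steeper for deflated vesicles. Similar mean heights put both groups on the same part of the curve, and the buffer's small refractive index change cannot supply that factor. Slow bleaching or vesicle drift could also add correlation, but mainly over seconds, where it would be distinguishable from a decay of tens of milliseconds.

The supported conclusion is that deflation increases flickering of the bottom membrane, by about 1.7-fold in rms height and 2.8-fold in variance. This fits the release of excess area and a fall in tension, since equilibration from about 230 to 400 mOsm/L removes roughly 40% of the volume. The decay times are plausible for undulations slowed by water draining through the narrow gap. The amplitudes describe motion averaged over the spot and confined by the surface, so extracting tension or bending rigidity would require a model that includes both effects.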